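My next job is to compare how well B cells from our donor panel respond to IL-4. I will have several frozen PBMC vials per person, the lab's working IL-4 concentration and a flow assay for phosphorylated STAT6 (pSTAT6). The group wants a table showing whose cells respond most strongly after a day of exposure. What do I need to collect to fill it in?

I should measure next-day CD23 induction alongside early pSTAT6 before I let either represent the other. A table built on pSTAT6 alone would assume that a strong start always leads to a strong finish.

With IL-13, that assumption can fail. An occasional donor's B cells show high pSTAT6 and then don't induce CD23, though there is little primary-cell evidence. A natural truncated form of IL-13Rα1 uncouples the readouts in engineered cells and might account for such donors. It also reduces later IL-4 responses in a B-cell line. The mismatch hasn't been established for IL-4 in primary B cells, so I need to find out whether our panel shows it.

First, I'll thaw the PBMCs and isolate B cells by negative selection. I'll split each person's cells between medium alone and our working concentration of IL-4.

Second, I'll take an aliquot at 30 minutes for pSTAT6 and leave the rest in culture.

Third, after one day, I'll stain both cultures for viability, CD19 and CD23, and gate on live B cells.

Fourth, I'll subtract the untreated CD23-positive percentage from the treated one. The untreated cells must have spent the same day in the incubator. CD23 on fresh cells varies a lot and fades quickly without a stimulus, so subtracting that value would mix the fading with the cytokine's effect.

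Fifth, I'll plot induction against pSTAT6 and rerun anyone whose readouts conflict. I want to see the conflict again in viable cells, since poor survival after thawing could also be responsible. I'll include the whole panel in the plot, because a spot check could miss a rare case.

The table will describe this assay, as CD23 induction isn't known to give a lasting ranking of people. If the readouts agree, I can report pSTAT6 for these donors. If they repeatably conflict, I'll order the table by CD23 induction, because the group is asking about the response after a day.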